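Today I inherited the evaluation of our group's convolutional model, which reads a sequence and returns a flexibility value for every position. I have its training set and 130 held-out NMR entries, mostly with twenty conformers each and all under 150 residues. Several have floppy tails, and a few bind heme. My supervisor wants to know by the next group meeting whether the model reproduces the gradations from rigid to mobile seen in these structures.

My first impulse is to correlate output with RMSD, perhaps adjusting for disorder. But ordered loops generally spread more than helices and strands, so recognizing secondary structure would be enough to look successful. I need to know whether the model offers anything beyond that.

I'll start by superposing conformers in sliding ten-residue windows and averaging each residue's RMSD over the windows containing it, which removes rigid-body motion.

Next comes the rival that matters: PSIPRED predictions recoded as helix = 1, strand = 2 and coil = 3. Observed states would hand it information our model lacks. I can try all six orderings, but only on the training proteins.

I'll score each protein separately, taking the Pearson correlation of ranks with ties averaged. That gives a Spearman coefficient that handles a three-level rule properly. A disorder predictor and DynaMine, converted to 1−S², get the same treatment.

The verdict rests on d = ρ(model) − ρ(rule), calculated per protein. I'll present median correlations, median d and the Wilcoxon signed-rank result. Without a significant advantage, I'll say we haven't shown skill beyond secondary structure, even if our median is higher. Any partial correlations must control for secondary structure too.

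To see what is attainable, I'll run CABSflex from one conformer per entry and score it the same way. Even knowing the structure, it should land only around 0.7. I'll call 0.6 very good and 0.7 excellent, and give the fraction of proteins reaching each. Those guides have a narrow basis in short proteins and may not suit long or mostly disordered chains.

Afterward I'll inspect strongly negative cases for disulfides or cofactors, starting with the heme binders. I'll also plot the methods' per-protein scores against each other. If they succeed on different proteins, a cross-validated combination may help.

My conclusion will cover only the ranking of local variability. Sparse restraints also widen ensembles, so amplitudes and timescales would take something like relaxation data.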